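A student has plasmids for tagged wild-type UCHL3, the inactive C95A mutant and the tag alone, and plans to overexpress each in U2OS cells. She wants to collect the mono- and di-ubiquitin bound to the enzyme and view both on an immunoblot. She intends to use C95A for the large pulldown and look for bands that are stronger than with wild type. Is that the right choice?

A band appears only if its protein stays on the bait through washing, so the best bait is whichever retains the target. In a search for new substrates, that need not be the mutant: C95A loses Ku80, an in vitro substrate that wild-type UCHL3 pulls down.

Here, however, the targets are mono- and di-ubiquitin. C95A recovers both and wild type does not, so the mutant lane is where the wanted signal lies. She should scale up C95A as planned, run wild type and tag alone as controls, and blot for ubiquitin.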